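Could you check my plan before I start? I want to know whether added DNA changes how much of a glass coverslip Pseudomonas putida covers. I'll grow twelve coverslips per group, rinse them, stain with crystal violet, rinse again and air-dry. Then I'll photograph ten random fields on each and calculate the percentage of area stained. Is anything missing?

With any indirect readout, I ask whether some of the signal misses being counted, and more so in one group. Countries that bill emergency deaths as outpatient visits look safer in inpatient heart attack statistics for that reason.

Crystal violet has such a trap. Ethanol can leave treatment-dependent amounts in the film, so matching extracts can't be trusted until the vessels are eluted again with 10% acetic acid.

But that needs an extraction, and you photograph the dye where it sits. Tightly held stain is still in your picture. Go ahead, keep illumination and threshold constant, average the fields for each coverslip, and compare the groups as percentage coverage.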